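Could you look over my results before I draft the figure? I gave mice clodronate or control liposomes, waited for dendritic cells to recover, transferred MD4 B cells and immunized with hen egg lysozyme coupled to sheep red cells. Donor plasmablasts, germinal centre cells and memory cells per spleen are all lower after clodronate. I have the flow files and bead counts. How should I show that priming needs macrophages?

Before claiming that, plot total lymphocytes and B cells per spleen. Clodronate can leave the whole B cell pool depleted after dendritic cells return. If your donors shrink along with it, a pool one third the size makes normally primed subsets look threefold lower.

If the pool is smaller, give that loss its own panel. For the main panel, calculate 100 × donor subset events ÷ all B cell events for each mouse. Keep CD19-dim, CD138-positive plasmablasts in the gate, and use host B cells alone if MD4 cells are a substantial fraction. Compare logged values with experiment as a block.

Then plot each subset's share of all MD4 cells. A drop on both measures supports a selective requirement, whereas simply following the pool does not.

Findings vary between labs, and proportional donor loss is unproven, so add unimmunized recipients to both arms. Similar MD4 frequencies justify the ratio. If their absolute numbers match instead, keep your counts. If both differ, divide responder counts by that arm's mean unimmunized MD4 count.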